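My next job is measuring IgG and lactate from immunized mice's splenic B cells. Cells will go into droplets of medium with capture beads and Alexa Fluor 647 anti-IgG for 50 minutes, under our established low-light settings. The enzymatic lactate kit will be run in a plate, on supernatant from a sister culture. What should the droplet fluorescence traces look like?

These ingredients give me pause, because live cells combined with one assay's reagents can wreck another assay's label. When B cells share droplets with this kit, many destroy the Alexa Fluor 647, probably oxidatively, leaving their IgG unmeasurable and the remaining sample skewed.

But that takes cells, kit and dye in the same compartment. My kit stays in the plate and only ever meets supernatant. Without it, B cells leave the dye essentially stable.

I therefore expect nearly flat whole-droplet intensity, whether or not a cell is present. Around secretors, fluorescence should gather on the beads and raise the bead-to-droplet ratio, while nonsecretors should resemble empty droplets. I'll image every ten minutes, convert the ratios with the normal IgG standard curve, and calculate rates as usual.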